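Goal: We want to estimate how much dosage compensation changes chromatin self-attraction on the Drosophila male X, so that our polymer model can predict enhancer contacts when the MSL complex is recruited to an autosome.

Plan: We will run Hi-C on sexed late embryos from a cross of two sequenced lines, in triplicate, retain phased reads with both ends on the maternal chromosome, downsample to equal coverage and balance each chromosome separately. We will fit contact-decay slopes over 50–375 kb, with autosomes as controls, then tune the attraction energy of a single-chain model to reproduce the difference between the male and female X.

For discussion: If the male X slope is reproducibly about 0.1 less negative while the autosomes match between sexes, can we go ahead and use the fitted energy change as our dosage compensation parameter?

Our male and female X chromosomes differ in two ways that could affect folding. The male X carries the MSL complex, and it also lacks a homolog. In flies, homologs pair extensively in somatic cells by late embryogenesis, so we would be comparing a compensated, solitary chromosome with an uncompensated, largely paired one.

Several other explanations are well controlled. Using the maternal chromosome in both sexes matches the sequence, downsampling matches coverage, and separate balancing keeps copy number from distorting normalization across chromosomes. Triplicates and matching autosomal slopes would make a general difference in library quality or staging unlikely. We could therefore be fairly sure that the slope difference is real.

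It is tempting to think that phasing also disposes of pairing. Keeping reads with two maternal ends does remove contacts between homologs, but it cannot undo the partner's physical effect on the maternal chromosome. A chain held alongside another may bend and loop differently, and its fragments have additional partners competing for ligation. If those effects vary with genomic separation, they change the slope within the maternal chromosome itself. Our autosomes cannot reveal this, because they are paired in both sexes.

We do not know how large that contribution is over 50 to 375 kb, or even its direction with certainty, but we have no grounds to assume it is small beside 0.1. A single-chain model with one adjustable energy would absorb it into self-attraction and could still fit very well. The error would then carry into our predictions, since an autosome that recruits MSL keeps its homolog.

So we should not yet use the fitted change as our dosage compensation parameter. We should run the same analysis on male embryos lacking MSL2 and their stage-matched control brothers, which is feasible because the mutants generally survive into larval life. Both groups have an unpaired X, so we should fit the energy change to the difference between them. If the shallower slope persists without MSL2, we should not assign it to the complex.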